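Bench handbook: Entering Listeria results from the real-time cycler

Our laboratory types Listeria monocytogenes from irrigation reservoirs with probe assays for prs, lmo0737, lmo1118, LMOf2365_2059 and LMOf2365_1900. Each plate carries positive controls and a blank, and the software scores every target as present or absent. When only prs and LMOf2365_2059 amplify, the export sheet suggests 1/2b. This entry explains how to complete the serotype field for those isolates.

These curves arise from marker genes, which strains can gain or lose while keeping their antigens.

1. Record "PCR profile IIb, serotype unconfirmed." Surface water also carries 4b ST782, which lacks LMOf2365_1900, and 1/2a strains with LMOf2365_2059 but no lmo0737. Both give this readout.
2. Do not rerun the plate as confirmation, because the probes already reported the genes correctly.
3. Obtain core-genome clustering with serotyped references, or full O and H serology, because neither depends on these markers.
4. Enter that serotype with its method, so that others can trace the evidence.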